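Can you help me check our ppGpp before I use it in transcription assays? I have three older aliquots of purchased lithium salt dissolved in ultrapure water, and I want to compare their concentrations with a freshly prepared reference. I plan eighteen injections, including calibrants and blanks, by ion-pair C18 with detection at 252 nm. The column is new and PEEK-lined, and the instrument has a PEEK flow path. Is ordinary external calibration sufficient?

Peak area measures ppGpp faithfully as long as all of the compound elutes within the peak you integrate. That can stop being true after a few dozen bacterial extracts, when divalent metals have probably built up on the column and part of the peak flattens out. Such work calls for scheduled EDTA washes and sometimes a separate anion-exchange run.

You are injecting purified material in water onto an unused column through PEEK, so there is no appreciable source of those deposits. External calibration is sufficient, with your normal column care.

1. Equilibrate with ion-pair buffer until retention is steady, and keep the aliquots cold.
2. Run a blank and five reference dilutions that span the expected concentration.
3. Inject each aliquot in triplicate, diluted into that range.
4. Calculate concentration as (area − intercept)/slope, multiplied by the dilution factor.
5. Finish with a midrange reference to check for drift.

Leave any separately resolved breakdown products out of the ppGpp area, and use the measured concentrations when you set up the transcription reactions.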